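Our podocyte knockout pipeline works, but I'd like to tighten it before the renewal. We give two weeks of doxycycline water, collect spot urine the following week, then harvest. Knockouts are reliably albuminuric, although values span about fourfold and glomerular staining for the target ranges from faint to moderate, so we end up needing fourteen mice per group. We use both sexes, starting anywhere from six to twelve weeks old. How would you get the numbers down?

I'd start by lengthening the interval between doxycycline and harvest. Faint to moderate staining one week after induction suggests that you are catching mice at different stages of protein loss, or that recombination is uneven. Podocytes rarely divide, and many of their proteins persist for weeks, so you may also be sampling while albuminuria is still climbing.

Run a pilot with six to eight knockouts and a few controls, collecting urine at baseline and at one, two, four and six weeks after dox. Compare final staining with your existing sections, scoring target-negative podocytes with a marker such as WT1. If staining becomes uniformly faint and albuminuria converges, adopt the earliest point on that plateau. Watch weight and edema, and harvest before substantial sclerosis adds its own variation.

If positive and negative podocytes persist side by side, induction is incomplete, which you can confirm by qPCR for the intact floxed allele in sorted podocytes. Use 2 mg/mL dox in 5% sucrose, protected from light and changed every two or three days, and extend to three or four weeks. Chow at 625 mg/kg is a good alternative if drinking varies. Keep transgene zygosity constant. If mosaicism remains, a flox/null design needs only one recombination per cell, provided heterozygotes are normal.

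Meanwhile, narrow the starting age to about six to eight weeks, and reanalyze your existing data by sex, age and cage to see which contributes most. Keep both sexes, balanced and included as a factor. Average urine albumin-to-creatinine ratios from three mornings, use enzymatic creatinine, and analyze log values, since this kind of spread is usually multiplicative.

Sample size scales roughly with variance, so cutting the standard deviation by a quarter would take you from fourteen to about eight or nine per group at the same effect size. The pilot would also supply the power calculation for your renewal.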